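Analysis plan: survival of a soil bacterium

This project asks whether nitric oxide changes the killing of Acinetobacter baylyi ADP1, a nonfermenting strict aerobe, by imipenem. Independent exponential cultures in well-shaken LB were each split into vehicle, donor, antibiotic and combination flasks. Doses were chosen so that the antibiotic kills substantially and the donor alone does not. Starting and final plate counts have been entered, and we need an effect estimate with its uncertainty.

Killing by imipenem appears to depend on an energized membrane. Rich broth can therefore conceal NO protection in enteric bacteria, which can turn to fermentation or alternative electron acceptors, and their negative results need retesting in minimal glucose. ADP1 depends on oxygen respiration and lacks that fallback, so we will analyze the LB counts as collected. For each culture, we will compute survival as final/initial CFU and take log10(combination survival / antibiotic survival). We will report the mean and its 95% confidence interval as the effect of this dose in LB.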